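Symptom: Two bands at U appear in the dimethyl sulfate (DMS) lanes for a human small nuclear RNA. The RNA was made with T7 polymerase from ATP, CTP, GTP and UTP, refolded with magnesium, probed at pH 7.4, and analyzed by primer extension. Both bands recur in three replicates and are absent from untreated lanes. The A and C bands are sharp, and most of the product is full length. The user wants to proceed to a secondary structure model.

Reactive uridines need extra attention when the RNA comes from cells. There they may be pseudouridines, which read as U in sequence but seem to react more readily with DMS. Reports on that link are mixed, so anyone with cellular material should check it by mapping with the carbodiimide CMCT.

This sample, however, was transcribed from the four ordinary nucleotides and never met a modifying enzyme. It contains no pseudouridine, whatever its natural counterpart carries. CMCT mapping would add nothing, and the standard analysis is appropriate.

1. Confirm the band assignments against a sequencing ladder. The polymerase normally stops one nucleotide before the methylated base, so an apparent U signal can belong to a neighboring A or C.
2. Quantify the bands, correct for loading, and subtract the untreated signal. Leave positions with strong natural stops unassigned.
3. Normalize the replicates to a common scale, check their agreement, and average them.
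4. Plot the profile, showing the two U bands separately from the A and C values so that the observation stays on record.
5. Supply the A and C reactivities to the folding program. Enter every G and U as missing, because zeros would imply protection that this experiment cannot establish.
6. Compare the predicted fold with the gel. Strongly reactive A and C residues should lie mainly in loops, bulges or at helix ends. A silent base is not necessarily paired.

If the assignments hold, report the two bands as reproducible stops at ordinary uridines. Their local environment may favor reaction, although the bands alone do not identify a particular structure. They are no reason to delay the model.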